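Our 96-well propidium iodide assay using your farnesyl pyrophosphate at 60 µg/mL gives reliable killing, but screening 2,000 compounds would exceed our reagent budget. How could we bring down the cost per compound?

If your buffer contains calcium, try adding it last. Killing needs calcium, but it can precipitate FPP. Give washed cells compounds, then FPP for 10 minutes, in calcium-free saline, and add CaCl₂ to 2 mM. This may cut FPP use threefold or more, but compare both orders on your cells, including calcium-only controls.

Titrate FPP (try 6 to 60 µg/mL) to the lowest dose giving about 80% of maximal killing. Reducing serum or BSA may lower that dose.

Next, move to 384-well plates at 25 µL. Assuming you use 100 µL now, that alone cuts FPP for 2,000 wells from 12 mg to 3 mg, plus about 30% for controls and dead volume. Start with a quarter of the cells and confirm that Z′ exceeds 0.5. Half-area 96-well plates at 50 µL are an easier alternative. Screen each compound once, retest only hits, and request a single-lot bulk quote.

If that still costs too much and you expect few inhibitors, pool four compounds per well, accepting that a toxic one can mask a protective one. Reading PI before adding FPP flags toxic and fluorescent compounds for free.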